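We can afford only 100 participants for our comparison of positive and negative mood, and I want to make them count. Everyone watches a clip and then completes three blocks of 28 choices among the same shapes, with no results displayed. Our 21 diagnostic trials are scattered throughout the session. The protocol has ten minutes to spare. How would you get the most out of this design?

Most people would spend those minutes on booster clips before blocks two and three. Boosters can keep mood ratings apart while the groups' choices converge, so scattered trials may still lose a third to a half of the effect.

Instead, place all 21 diagnostic trials in the block following the first clip, postpone everything except necessary fillers, and make that block your preregistered comparison. The size of the loss is not well established, so compare pilot choices between groups block by block before relying on any later trials.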